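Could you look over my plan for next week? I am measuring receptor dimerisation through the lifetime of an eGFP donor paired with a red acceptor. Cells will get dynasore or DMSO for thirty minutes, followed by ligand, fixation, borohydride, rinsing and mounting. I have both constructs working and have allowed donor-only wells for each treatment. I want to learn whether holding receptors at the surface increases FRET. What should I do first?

First test whether the dynasore glows. Its broad fluorescence can survive your processing and pull apparent lifetime from about 2 ns to 0.7 ns, imitating strong FRET. Matched donor wells cannot reliably correct this, because the drug's photon share varies with expression.

Mount cell-free, untransfected and donor-only samples with drug or DMSO, and inspect both raw channels. If dynasore adds haze or shortens the donor-only lifetime, switch to dynamin knockdown. Interference may vary between protocols, so use your exact settings. Finally, check acceptor anisotropy under polarised donor excitation: real FRET lowers it, whereas immobilised drug can raise it.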